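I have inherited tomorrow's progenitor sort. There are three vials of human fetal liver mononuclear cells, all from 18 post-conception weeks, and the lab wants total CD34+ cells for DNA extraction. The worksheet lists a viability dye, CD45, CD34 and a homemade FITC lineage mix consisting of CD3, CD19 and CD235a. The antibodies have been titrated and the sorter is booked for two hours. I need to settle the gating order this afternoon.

My first question is whether the lineage mix could remove a large share of the cells we want. At this age, that is a real concern when a cocktail contains CD66c or CD33. Both are broadly expressed on fetal liver CD34+ cells, possibly on most of them, so treating them as signs of myeloid commitment risks throwing away stem cells. With either in the tube, I would give it a separate channel and map it against stem cell markers before excluding anything.

This mix contains only CD3, CD19 and CD235a, so that concern does not apply. It removes T cells, B-lineage cells and erythroid cells, and I can keep it pooled as written.

I will block Fc receptors, stain, and set the FITC boundary with a fluorescence-minus-one control on the fetal cells. The order will be singlets, live cells, lineage-negative cells and finally CD34+ cells with dim CD45. I will check purity afterward and label the tubes as lineage-negative CD34+, since CD19+ B progenitors are excluded as usual.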